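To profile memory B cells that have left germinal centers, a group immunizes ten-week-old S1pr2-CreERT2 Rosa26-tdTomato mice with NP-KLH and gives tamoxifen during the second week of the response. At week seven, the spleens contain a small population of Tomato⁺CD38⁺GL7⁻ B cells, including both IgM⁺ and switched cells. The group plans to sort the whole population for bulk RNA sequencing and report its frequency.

A fate reporter marks every cell in which Cre has recombined it, together with all of that cell's descendants. The number of labeled resting B cells is therefore L = M + N, where M counts memory cells and N counts naive cells descended from labeled precursors.

For N to be large, the driver must be active during development. That can happen with constitutive BAC Aicda-cre, where N may exceed M in young unimmunized animals. Transitional labeling must then be measured and memory established by other markers. Accounts of that effect disagree, and a look at transitional cells will test for it in such a line.

These mice instead use S1pr2-CreERT2. Within the B lineage, it labels chiefly germinal center cells, and it was induced during the response. The route through early Aicda expression is absent, so N is negligible and L ≈ M.

Proceed with the planned sort of live, single CD3⁻CD19⁺CD138⁻CD38⁺GL7⁻Tomato⁺ cells, and divide their count by total B cells for the frequency. Keep every isotype, since demanding class switching would throw away real memory.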